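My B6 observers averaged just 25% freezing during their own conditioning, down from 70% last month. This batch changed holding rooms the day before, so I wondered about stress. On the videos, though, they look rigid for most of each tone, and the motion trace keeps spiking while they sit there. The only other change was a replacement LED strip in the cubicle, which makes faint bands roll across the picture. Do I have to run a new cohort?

Probably not. Your mice most likely froze normally, and the software is counting flicker from the new LED strip as movement. Dimmed or poorly smoothed LEDs interact with the camera's rolling shutter to make those bands, and the changing pixels break up freezing bouts.

To check, have someone blind to group hand-score four to six videos, mixed with a few from last month. Also run the motion analysis on an empty chamber or a mouse-free patch of the existing footage. If that trace spikes and hand scores approach 70%, you have your answer.

The safest rescue is to hand-score the whole batch, including controls, counting freezing as no movement except breathing for at least a second. Score last month's videos the same way if you will compare them. Alternatively, deflicker copies of the videos or use pose tracking such as DeepLabCut, then validate against hand scores. Simply raising the motion threshold is less reliable because it can hide small real movements.

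Before the next session, refit the old type of strip or use a flicker-free DC supply without PWM dimming, matching the previous brightness. If the flicker comes from the mains, an exposure of 10 ms for 50 Hz or 8.33 ms for 60 Hz should suppress it. Lock the exposure and gain, then record a couple of minutes with a dummy mouse, which should score close to 100% freezing. That is worth repeating after any hardware change.

The room move only becomes a serious suspect if hand scores are also low. In that case, compare with controls that moved at the same time and check shock reactions and current at the grid. I would run a new cohort only if a real deficit remains and confounds your comparison, giving those mice one to two weeks to settle first.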